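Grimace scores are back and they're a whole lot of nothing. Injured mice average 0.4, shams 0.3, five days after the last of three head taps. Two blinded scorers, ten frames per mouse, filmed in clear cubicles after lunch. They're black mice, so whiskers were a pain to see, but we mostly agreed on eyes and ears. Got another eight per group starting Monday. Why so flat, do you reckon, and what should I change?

My best bet is that you filmed too late. Grimacing after mild injury often fades within a day or two, though it can last to day five after repeated impacts. In order, I'd consider these causes:

1. You missed the peak. On Monday's cohort, film at baseline, then about 4, 24 and 48 hours after the last tap, keeping day five for comparison. Match anesthesia in shams, since isoflurane itself can raise early scores.

2. Sleepiness blurred the difference. After lunch is rest time on a standard light cycle, and dozing looks like orbital tightening. Habituate twice, film near lights-off, and use only awake, non-grooming frames.

3. Hard-to-see features diluted the score. Drop whiskers, add diffuse front lighting and a pale background, and specify eyes and ears as your main measure beforehand.

4. The injury causes little ongoing pain, or analgesia masks it. Check what was given and when, and add periorbital von Frey after filming. If you use a CHIMERA, ink the piston and check on a cadaver that it lands over bregma. Hits about 5 mm forward can delay righting just as much yet leave facial thresholds near sham. Whether grimace also depends on site is unknown.

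Before Monday, rescore your existing videos blind, using eyes and ears in clearly awake frames. If a gap appears, scoring was the problem, while an early peak in the new cohort points to timing.

If both are flat, check the assay with nitroglycerin at 10 mg/kg in spare mice, protocol permitting. If that works, make von Frey your main readout and keep the impact severity unchanged for now.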